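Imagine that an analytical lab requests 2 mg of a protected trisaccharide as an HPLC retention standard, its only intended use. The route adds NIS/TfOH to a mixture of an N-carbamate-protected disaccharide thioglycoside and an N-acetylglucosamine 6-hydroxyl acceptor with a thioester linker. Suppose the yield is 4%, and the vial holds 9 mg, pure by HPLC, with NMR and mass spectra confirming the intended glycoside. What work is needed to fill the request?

Compare the amount in the vial with the amount requested: 9 mg covers 2 mg more than four times. The rest follows from how a yield enters the decision.

Isolated mass equals the moles of limiting sugar, multiplied by the fractional yield and the product's molar mass. A low yield therefore raises the starting material needed for any product still to be made. For these partners, adding promoter to the mixture does give little product. Someone needing a preparative supply would activate the donor alone with p-toluenesulfenyl chloride and AgOTf, then add the acceptor, and expect about 70%.

Here, though, the amount still to be made is the request minus the stock, which is less than zero. A better yield would save nothing. Nor does yield enter into a retention time. A standard needs the right identity and adequate purity, and the spectra and chromatogram establish both, whatever limited the coupling.

Weigh out 2 mg, send it with its characterization data, and store the other 7 mg.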